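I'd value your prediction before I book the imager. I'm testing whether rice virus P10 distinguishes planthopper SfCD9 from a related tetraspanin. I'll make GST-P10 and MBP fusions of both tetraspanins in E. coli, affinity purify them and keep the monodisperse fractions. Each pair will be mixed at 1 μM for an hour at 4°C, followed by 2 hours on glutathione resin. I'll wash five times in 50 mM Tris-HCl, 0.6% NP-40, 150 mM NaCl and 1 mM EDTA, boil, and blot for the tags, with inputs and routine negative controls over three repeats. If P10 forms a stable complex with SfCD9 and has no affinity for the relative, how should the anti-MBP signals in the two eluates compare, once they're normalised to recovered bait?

You should see a clear MBP-SfCD9 band, with the relative at or near your negative-control background, and that difference should remain after normalising to GST-P10.

A stable complex should form at 1 μM and survive five washes in that fairly mild buffer, while unbound prey washes away. I did wonder about stickiness, since tetraspanins are hydrophobic, but you are keeping monodisperse fractions and washing in 0.6% NP-40, so little should cling nonspecifically. Both preys carry the same MBP tag, so their signals are directly comparable given equal inputs. I wouldn't predict an exact fold difference, because the denominator will be essentially background. Go ahead and book the imager.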